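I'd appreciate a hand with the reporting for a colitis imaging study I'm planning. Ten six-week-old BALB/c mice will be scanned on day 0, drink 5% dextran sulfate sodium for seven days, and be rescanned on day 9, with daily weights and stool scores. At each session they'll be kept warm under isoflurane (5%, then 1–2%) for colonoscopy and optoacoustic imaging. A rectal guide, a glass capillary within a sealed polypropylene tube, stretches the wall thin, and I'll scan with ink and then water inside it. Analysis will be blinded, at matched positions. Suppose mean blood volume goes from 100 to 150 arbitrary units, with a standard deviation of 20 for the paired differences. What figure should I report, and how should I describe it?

Because each mouse is its own baseline, the main question is what else changes between the scans. Anaesthesia, colonoscopy and stretching can all affect vessels, but their immediate effects are present at both sessions and should largely cancel. To explain your result, the first examination would have to leave a 50% increase nine days later, fairly consistently across animals. Reactive hyperaemia subsides within minutes to hours, and minor mucosal abrasions usually heal within days. Seven days of 5% DSS, by contrast, should leave active inflammation on day 9. Barring visible injury, I would expect the procedure's contribution to be small, though a water-only group would measure it.

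I also considered whether the guide compresses a swollen wall differently from a healthy one. That could alter the magnitude somewhat, but with the same guide and matched positions it is unlikely to create a rise this large. It does mean that your measurement describes the distended wall and should stay in arbitrary units.

Report a mean paired increase of 50 arbitrary units, or 50% of the baseline mean. The standard error is 20 divided by the square root of ten, or 6.3, giving a 95% confidence interval of about 36 to 64 units with nine degrees of freedom. You could write: “Optoacoustically estimated blood volume in the colon wall rose from 100 arbitrary units at baseline to 150 on day 9 of DSS-induced colitis (mean paired increase 50, SD 20, 95% CI 36–64; n = 10).” Present the weights, stool scores and colonoscopy findings alongside it, and describe it as a colitis-associated increase in blood volume, since this figure alone doesn't distinguish dilation from new vessel growth.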